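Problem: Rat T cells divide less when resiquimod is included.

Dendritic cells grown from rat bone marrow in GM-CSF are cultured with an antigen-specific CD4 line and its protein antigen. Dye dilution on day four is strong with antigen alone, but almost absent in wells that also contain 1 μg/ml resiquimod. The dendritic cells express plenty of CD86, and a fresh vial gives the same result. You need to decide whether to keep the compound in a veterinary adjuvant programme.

The usual response is to add a nitric oxide synthase inhibitor and discard the compound if division stays low. This leaves a second brake in place. In mouse GM-CSF cultures, TLR7 and TLR9 agonists suppress through both nitric oxide and prostaglandin E2, so blocking the first barely helps. Extra IL-2 also fails. Rat cells need their own validation, as follows.

1. Restart with solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and the two inhibitors together. Include antigen-only and antigen-free wells throughout.
2. On day four, measure division, live counts, CD4 death, nitrite and prostaglandin E2.
3. Divide each response by its antigen-only control containing the same inhibitors. Much greater recovery with the pair implicates both pathways.
4. If recovery is partial, titrate the drugs against the remaining mediators.

Recovery does not establish that resiquimod is a good adjuvant. Heavy suppression and high mediator output in solvent wells may warn of poor expansion in vivo, although support for this is limited. Check expansion in immunised rats before deciding.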